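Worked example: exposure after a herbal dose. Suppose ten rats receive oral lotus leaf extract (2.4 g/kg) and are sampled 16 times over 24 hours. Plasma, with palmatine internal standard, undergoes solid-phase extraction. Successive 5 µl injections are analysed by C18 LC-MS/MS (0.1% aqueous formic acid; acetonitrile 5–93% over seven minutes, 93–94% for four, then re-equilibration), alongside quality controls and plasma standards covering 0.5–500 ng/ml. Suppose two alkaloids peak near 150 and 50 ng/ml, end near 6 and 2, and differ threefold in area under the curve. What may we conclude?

The detector counts ions of a chosen precursor and fragment mass at a given retention time, whether they came from the current vial or an earlier one. Basic alkaloids can stick to injectors and columns, so the low tails might conceivably be carryover. However, each peak is only 25 times its final value. Even directly after a peak sample, carryover would need to be 4% to create that value, whereas a rough expectation with needle washing and four minutes of strong solvent is 0.1% or less. That would add only 0.15 and 0.05 ng/ml, and less in chronological order. The top standard could add roughly 0.5 ng/ml to the next injection, which a following blank would reveal. If late plasma contained no alkaloid, signals would collapse over successive injections and depend on run order.

Other compounds could also give or hide the signal. Related alkaloids may share transitions, conjugates can fragment back to the parent in the source, and plasma lipids can suppress ionisation. All must co-elute to matter. Conjugates usually elute earlier, retention times and ion ratios help check identity, and separate plasma calibration for each alkaloid accounts for its response and typical suppression. With acceptable quality controls, residual errors of roughly 15% are plausible, far short of a threefold difference.

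The results therefore support the straightforward reading. Both alkaloids circulate after the oral extract and remain measurable at 24 hours, at about twelve and four times the lowest standard. One gives about three times the plasma exposure of the other over that period, consistent with both the peak and final concentrations. This does not show threefold better absorption or bioavailability, because their amounts in the extract, their clearance and any metabolic conversion between them also determine exposure.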